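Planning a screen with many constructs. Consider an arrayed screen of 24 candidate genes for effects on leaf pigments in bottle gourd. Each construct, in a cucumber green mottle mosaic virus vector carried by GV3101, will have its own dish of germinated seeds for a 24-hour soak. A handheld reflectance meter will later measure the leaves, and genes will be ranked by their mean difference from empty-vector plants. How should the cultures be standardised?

All cultures should be brought to OD600 0.4. Matching them at the familiar injection density of 0.8–1.0 looks equally tidy, but a dense soak silences fewer plants. With phytoene desaturase (PDS) as a marker, approximately nine tenths of seedlings bleach at 0.4, and approximately one quarter at 1.0. The mechanism is a matter of conjecture, with seedling stress, defence responses and oxygen shortage all possible.

The loss matters because each construct's mean includes its unsilenced plants. If silencing shifts a reading by d in a fraction p of plants, the mean shifts by about p × d. At 1.0, a real effect could shrink to around a quarter of its size, however precise the meter.

To prepare the screen, resuspend each culture in 10 mM MgCl2, 10 mM MES and 100 µM acetosyringone, measure its density and dilute it to 0.4. Include PDS and empty-vector cultures in every batch. Arrange seeds with radicles of 1–4 cm in 9 cm dishes, and add about 40 ml to each without fully submerging the radicles. After 24 dark hours at 20–23°C, blot and sow. At three weeks, count surviving and bleached PDS plants per seed treated, and then take the readings.

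Extending the screen to another species, vector or soak time requires a pilot, because the optimum there cannot be assumed. Treat about 30 seeds each with PDS at 0.2, 0.4 and 1.0, with an empty-vector control, and score them in the same way. Uniformly poor results call for checking the inoculum and trying peeled seeds. Uniformly good results favour keeping 0.4. In other cases, take the density with the most bleached plants per seed.

Does 0.4 guarantee success? It does not. Some plants remain unsilenced, and its edge over 0.6 is less secure than its large advantage over 1.0. Run this screen at 0.4, and check transcript levels before ruling out any gene.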